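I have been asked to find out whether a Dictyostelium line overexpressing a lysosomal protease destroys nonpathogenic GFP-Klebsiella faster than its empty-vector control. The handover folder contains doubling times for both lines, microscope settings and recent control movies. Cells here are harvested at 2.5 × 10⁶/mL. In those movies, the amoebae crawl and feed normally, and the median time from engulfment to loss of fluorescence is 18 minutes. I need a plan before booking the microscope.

Could I see an improvement if there were one? That becomes a problem when controls finish in 3–5 minutes, as sparse cultures can, leaving only a few frames to gain. In that case I would grow the cells denser to slow them. Our control takes 18 minutes, however, which is 36 frames at half-minute intervals. There is plenty of room, so I will keep the existing culture conditions and run the ordinary comparison.

First, I will seed each line at 2.5 × 10⁶/mL divided by 2^(t/d), where t is the time until harvest and d is that line's doubling time. I will count both at harvest to confirm that they match.

Next, I will wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol, let the bacteria settle, and add roughly one amoeba for every three of them. I will record every 30 seconds for two hours, taking five planes 3 µm apart so that a bacterium drifting out of focus is not scored as destroyed.

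I will book eight independent sessions, each with its own control, and follow about 30 bacteria per line in each. Every bacterium's clock starts at engulfment and stops when its GFP vanishes. Any that are still fluorescent when tracking ends will be censored.

For each session, I will draw Kaplan–Meier curves and take the area under them from 0 to 75 minutes. Relative destruction capacity is 100 × control area / overexpressor area, so a value above 100 means that the protease line is quicker. The sessions are my replicates.

Finally, I will confirm that the controls kept their usual pace, that differences do not follow the harvest counts, and that both lines have similar phagocytosis and macropinocytosis rates. I will report the result as applying to our culture conditions. I can seed the first pair today.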